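To separate steering from mere speeding up, immunologists track cells in collagen droplets with equal attractant inside and outside. This control should offer no direction. Yet cells can still drift outward, possibly because collagen binds attractant and leaves a faint gradient. Subtracting their drift underestimates the response to a real gradient.

Psychologists who induce feelings of detachment often show their control group a nature video. Watching it alone in dim light also raises detachment, so the induction looks weaker than it is. In both fields, the comparison condition delivers some of the effect being measured.

Exercise.

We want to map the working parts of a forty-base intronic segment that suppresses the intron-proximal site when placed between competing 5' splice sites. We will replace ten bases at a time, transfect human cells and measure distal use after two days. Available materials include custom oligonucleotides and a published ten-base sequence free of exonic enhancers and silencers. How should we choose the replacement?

Solution. Each replacement is meant to represent the absence of activity, like the uniform droplet or the video. If it supplies the activity that was removed, the contrast disappears. The published sequence may still contain intronic elements, and in this position those usually suppress the proximal site. Exchanging one suppressor for another would leave splicing unchanged, and an essential block would be mapped as dispensable.

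Attractant can simply be omitted from a droplet, but deleting a block alters the spacing between sites. We therefore need several substitutes.

Screen possible replacements against conserved intronic motifs as well as exonic enhancers and silencers. Repeat the search at each position, because new junctions create new words. Use six to nine unrelated ten-base replacements per block, in triplicate transfections, since some sequences shift splicing with no recognised motif. Calculate distal / (distal + proximal), and compare the intact segment with the replacements' average, judging the difference against their spread. A block that matches just one replacement remains unresolved.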